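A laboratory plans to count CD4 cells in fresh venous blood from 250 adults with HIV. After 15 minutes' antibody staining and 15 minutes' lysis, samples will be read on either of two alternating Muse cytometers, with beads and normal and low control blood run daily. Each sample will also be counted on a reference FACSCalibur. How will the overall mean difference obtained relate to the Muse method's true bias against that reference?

Let's begin with what a Muse actually registers. It counts fluorescent events that fall inside a gate, divides by the volume drawn through its capillary, and applies the dilution factor. Two units could therefore disagree if their volume calibration or gating differed.

Suppose one has bias A against the FACSCalibur and the other has bias B. With alternation, each sees about half the samples and a similar mix of patients, so our pooled difference is about the average of A and B. A gap between them widens the scatter, but that average is still what we want for the method as used. To be misled, we would need one unit to be unrepresentative, and it would have to read 10% off to move the pooled result by 5%. With daily beads and two levels of control blood, a persistent fault that large is unlikely to go unnoticed. A gap of a few percent is more plausible and would matter little.

What else could look like a CD4 T cell? Monocytes carry CD4, but they stain more dimly and lymphocyte gating largely excludes them. Fresh blood and standard staining and lysis times should keep that separation good. Any consistent monocyte inclusion or cell loss that remains is part of the Muse method's real bias, so we want it in our estimate. If there were no bias at all, the paired differences would simply scatter around zero.

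We should therefore expect the overall mean difference to be a good estimate of the true bias against this reference, with no material distortion from alternating instruments. As a rough illustration, if the differences have a standard deviation of 60 cells/µL, 250 pairs fix the mean to within about 8 cells/µL at 95% confidence.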